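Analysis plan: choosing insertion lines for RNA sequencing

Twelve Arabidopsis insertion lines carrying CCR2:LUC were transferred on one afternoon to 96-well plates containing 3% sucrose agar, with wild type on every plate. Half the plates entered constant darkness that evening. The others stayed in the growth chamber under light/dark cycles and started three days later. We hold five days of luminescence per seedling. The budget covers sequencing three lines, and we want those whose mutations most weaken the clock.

Seedlings given extra light/dark cycles in wells can lose rhythmicity in subsequent darkness without any mutation. Three cycles may leave about a quarter unfittable and delay phase by about three hours. A pooled ranking could therefore select lines merely for starting late.

We will label each plate by days in the wells and fit an identical window of at least three cycles by FFT nonlinear least squares. For each line, we will report the percentage of failed fits and an inclusive relative amplitude error (RAE):

Inclusive mean RAE = (sum of fitted RAEs + number of failures) / total seedlings.

Higher values mean weaker rhythms. Averaging only successful fits would discard the very seedlings we seek.

Lines will be compared only with wild type on their own plate. Because the evidence for deterioration comes from one laboratory, we will also compare wild-type damping, failures and second-peak phase between starts, recognizing that age differs too.

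Before ordering sequencing, we will rerecord the late lines alongside wild type, transferring at six days old and starting that dusk. The final ranking will use only plates that never waited.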